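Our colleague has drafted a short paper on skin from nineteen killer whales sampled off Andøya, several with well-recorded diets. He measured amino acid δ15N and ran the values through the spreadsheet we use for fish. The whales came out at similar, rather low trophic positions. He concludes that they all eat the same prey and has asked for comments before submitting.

Such values come from the gap between glutamic acid and phenylalanine, which the spreadsheet assumes widens by 7.6‰ per feeding step. In killer whales it widens less, costing about two levels. Similar scores also cannot establish identical diets.

He should exclude small peaks with divergent duplicates and recalculate from proline as TP = 1 + (Pro − Phe − 3.1)/4.5. That is generally realistic for Norwegian killer whale skin, although outside evidence is conflicting and species can come out wrongly ordered. His documented animals must therefore first land reasonably near one plus their diet-weighted prey TP. If they miss widely, he should withhold the estimates. The paper should acknowledge uncertainty near 1.5 levels and confine comparisons to this population and tissue.

The dietary claim needs its own analysis, and threonine will not reliably rescue it. I recommend clustering untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser with Euclidean distance and complete linkage, interpreting branches through the known feeders. Even that can overlook hunting in another season.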